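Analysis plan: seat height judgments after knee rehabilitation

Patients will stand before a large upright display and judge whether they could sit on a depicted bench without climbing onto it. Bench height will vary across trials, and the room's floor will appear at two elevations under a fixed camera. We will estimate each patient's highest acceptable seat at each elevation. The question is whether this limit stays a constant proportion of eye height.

A quick subtraction of floor elevation from camera height could wrongly suggest that patients' proportions change, because perceived eye level can depart from the vanishing point and shift upward with the floor. Each patient will therefore also align a line with apparent eye level six times per scene, from the same stance. We will multiply its mean on-screen height above that scene's bench base by simulated bench distance over display distance. Seat limits divided by this value will be reported beside geometric ratios, with intervals for each change, since subjective scaling remains unconfirmed.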